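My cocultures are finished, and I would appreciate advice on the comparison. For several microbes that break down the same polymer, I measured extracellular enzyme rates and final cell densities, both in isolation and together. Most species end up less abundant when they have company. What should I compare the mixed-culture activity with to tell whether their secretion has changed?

Secreted activity can flatten out as a population grows, so losing cells need not mean losing much enzyme. Multiplying monoculture output per cell by your reduced counts could therefore make mere competition look like enhanced secretion.

For every species, measure activity in isolation over final densities covering both conditions, without changing substrate or harvest time. Fit activity = un/(K + n), where n is density, u the upper limit and K the half-saturation density. Compare your observations with these curves summed at coculture densities. Retain the simple monoculture total as a reference; it suffices if everyone remains saturated.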